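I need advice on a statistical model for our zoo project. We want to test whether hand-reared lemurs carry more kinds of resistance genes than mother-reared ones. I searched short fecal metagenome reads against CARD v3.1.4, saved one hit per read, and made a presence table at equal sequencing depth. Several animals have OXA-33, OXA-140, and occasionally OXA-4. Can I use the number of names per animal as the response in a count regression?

Correct the counts before fitting anything. Your release stores incomplete copies of OXA-4 as OXA-33 and OXA-140, so an animal carrying one gene can score three, distorting the rearing effect.

For every detected family, align the references and collapse entries into the longer allele that contains them exactly. Here that makes OXA-4 the candidate, despite its occasional appearance and OXA-1's greater fame. Assemble each animal's reads to verify the complete allele, retaining separate variants wherever real sequence differences support them. Then rebuild the presence table, recount richness, and run your regression.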